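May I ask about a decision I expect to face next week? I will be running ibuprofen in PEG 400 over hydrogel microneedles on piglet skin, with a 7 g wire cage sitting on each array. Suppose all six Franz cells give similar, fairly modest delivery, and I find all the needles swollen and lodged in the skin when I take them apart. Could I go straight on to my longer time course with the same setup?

Go by whether the needles are still embedded, and in the case you describe they all are. Light weights become a problem under PEG 400 when some arrays finish loose and unswollen, giving zeros beside good cells. That would be the time to try an open grid clamped over a spacer. With every array seated and every cell delivering, your modest values would be real results for this formulation. Keep checking each array as you dismantle it, and run the time course with the same cages.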